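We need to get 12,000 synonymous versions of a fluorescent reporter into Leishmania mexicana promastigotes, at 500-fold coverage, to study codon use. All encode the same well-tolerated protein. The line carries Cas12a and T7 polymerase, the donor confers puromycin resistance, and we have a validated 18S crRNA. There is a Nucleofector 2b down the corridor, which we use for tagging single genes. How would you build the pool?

Toxic protein variants often distort libraries, but yours all make one harmless product. The real novelty is going from needing any success to needing millions. Methods for the first kind of job can be very inefficient without anyone noticing, because a few survivors grow into a full culture, and fixing one inefficient step leaves the others as they were.

You need six million transfectants. Cutting helps about 25-fold, but a routine cuvette of 10⁷ cells in homemade Tb-BSF would still give only about 6,000. Ten of those would leave you five founders per variant, and clonal quirks could pass for codon effects.

Combine the cutting with the Lonza Basic Parasite Nucleofector kit. It gives roughly another 20-fold on the same program, for a rate of one per 70–100 cells. That is one laboratory's finding, with no known explanation, so keep to the kit's reagent, cuvette and volume. Plan on six cuvettes and order twelve.

For each, heat-sterilize 10 µg of linearized donor with 10 µg of crRNA template in 20 µL of water. Wash 10⁸ cells once in Tb-BSF, resuspend in 100 µL of kit reagent, add the DNA and pulse once with X-001. Recover in 20–50 mL, and after six hours add puromycin to 40 µg/mL, maintaining selection for Cas12a. Measure efficiency by limiting dilution in a pilot and in the real pool, and always passage more than six million viable transfectants.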